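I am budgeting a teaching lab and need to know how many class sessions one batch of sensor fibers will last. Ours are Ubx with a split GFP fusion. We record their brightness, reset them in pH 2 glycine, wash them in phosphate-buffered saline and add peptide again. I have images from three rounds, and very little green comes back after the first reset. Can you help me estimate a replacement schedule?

Most people would fit a decay curve and conclude that the fibers are single-use. That could measure a fault in the reset instead of wear. Without its peptide, GFP exposes a negatively charged pocket edge that is thought to bind positive Ubx, so an intact sensor can stay dark.

Fix the reset first, starting with new fibers. Add 1.25 M NaCl to 100 mM glycine-HCl, pH 2.0, and also to three refolding washes of 100 mM sodium phosphate, pH 8.0. Stay within 1.0–1.25 M, as 0.5 M leaves sensing impaired and 1.5 M leaves too much residual fluorescence. Reload overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0.

Carry peptide-free controls through every round. Normalize green to fiber width and blue dityrosine emission, then to untreated fibers, and track the ratio of reloaded fibers to controls. Schedule replacement for when students could no longer tell them apart. Only one cycle is established for this treatment, so budget for further reuse only after measuring it.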